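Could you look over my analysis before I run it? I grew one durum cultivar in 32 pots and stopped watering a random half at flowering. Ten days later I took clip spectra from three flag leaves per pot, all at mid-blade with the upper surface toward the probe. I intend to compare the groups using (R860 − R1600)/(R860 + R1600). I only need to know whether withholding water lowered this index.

Your analysis suits the question. The thing I look for with this index is a mixture of leaf faces. A wheat flag leaf's underside returns more near-infrared and less 1600 nm light, probably for structural or compositional reasons, so it seems wetter even though the strong water bands favor the top. That causes trouble when orientation varies among readings or between groups. You presented the upper surface every time, so switching faces cannot have contributed to your contrast, and you need no extra scans or correction.

Go ahead as follows:

1. Inspect the spectra for light leaks and drift in the white reference.
2. Calculate the index for each leaf, then average the three values, because the pot is your experimental unit.
3. Plot the pot means and compare the two groups of sixteen with Welch's t-test.
4. Report the difference with its 95% confidence interval, and state the measurement position in your methods.

A lower value in the unwatered pots can be read in the usual way, as consistent with less leaf water.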